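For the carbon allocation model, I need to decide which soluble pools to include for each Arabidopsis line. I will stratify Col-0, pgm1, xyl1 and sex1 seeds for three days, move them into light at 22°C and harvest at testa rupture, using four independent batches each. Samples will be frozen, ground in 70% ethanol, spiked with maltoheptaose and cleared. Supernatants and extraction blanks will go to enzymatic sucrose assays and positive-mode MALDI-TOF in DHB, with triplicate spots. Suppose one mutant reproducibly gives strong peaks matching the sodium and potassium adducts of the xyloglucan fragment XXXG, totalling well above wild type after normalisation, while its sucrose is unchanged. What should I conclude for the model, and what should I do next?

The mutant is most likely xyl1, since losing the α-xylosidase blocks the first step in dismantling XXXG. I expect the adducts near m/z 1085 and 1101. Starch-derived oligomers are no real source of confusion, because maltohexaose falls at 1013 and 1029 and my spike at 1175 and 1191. That excludes the obvious unrelated sugars, but could a modified XXXG hide under either peak? One extra oxygen would move the sodium adduct to 1101.33, against 1101.31 for the ordinary potassium adduct, and my instrument would merge them. No general principle says whether such a product is abundant. It took direct analysis of germinating xyl1 seeds to learn that oxidised XXXG can be a major form there, though the evidence is limited and its origin unexplained.

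I will therefore leave the peaks unsummed, calling 1085 putative XXXG and 1101 unresolved. Sucrose stays in the model for every line, and this mutant gets a provisional wall-derived pool that may contain two compounds.

My next step is negative-mode LC-MS/MS of mutant and Col-0 extracts, searching for 1077.34 as well as 1061.34 and using fragments to place any extra oxygen. I will extract an XXXG standard in parallel to catch artificial oxidation. Because the forms may ionise differently, I will convert each to carbon only with suitable standards.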